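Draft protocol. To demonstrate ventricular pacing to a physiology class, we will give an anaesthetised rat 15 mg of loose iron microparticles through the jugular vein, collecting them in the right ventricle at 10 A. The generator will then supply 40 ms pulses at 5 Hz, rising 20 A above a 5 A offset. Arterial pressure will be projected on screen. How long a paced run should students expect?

Comments. The offset leaves the moving parts permanently loaded. A hammer that is never lifted delivers no blow, however hard it is pushed. These particles probably excite the heart by hammering too, and 5 A keeps them on the wall. Students would see a stray captured beat or none, and might leave believing that mechanical stimuli cannot drive the heart. Pacing requires the field to be off most of the time, despite the resulting washout, so revise as follows.

1. Continue steady collection for 30–60 seconds after injection.
2. Delete the offset, giving 20 A for 40 ms and nothing for 160 ms.
3. Verify zero current between pulses, and use a low-coercivity core.
4. Have students watch from the first pulse, since capture usually lasts only 4–20 seconds.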